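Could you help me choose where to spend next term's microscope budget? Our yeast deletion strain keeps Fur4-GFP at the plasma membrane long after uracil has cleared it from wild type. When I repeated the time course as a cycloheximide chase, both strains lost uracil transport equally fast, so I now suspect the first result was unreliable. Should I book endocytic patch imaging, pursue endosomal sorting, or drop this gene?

A clearance curve records permease leaving the surface minus permease coming back. Uracil permits that return, whereas cycloheximide can abolish detectable Fur4 recycling. Both your results may therefore be right, so keep the gene and settle this before booking.

First verify the block in vps37Δ. Induce Fur4-GFP with galactose for 90 minutes, chase with glucose for 20, and remove carbon for 60. Restore glucose with or without 0.1 mg/ml cycloheximide. Only the untreated half should regain surface signal and uptake within an hour.

Next, repeat your two treatments side by side after glucose shutoff, giving mutant and wild type either 40 µg/ml uracil or cycloheximide for up to two hours. For the drug cultures, plot percent initial uptake on a log scale against time.

A shallower mutant slope would justify patch imaging. Matching slopes, with a delay only in uracil, favor increased recycling, so spend the money on multivesicular body sorting. Because the triggers differ, also confirm normal surface ubiquitination of Fur4. A subtle internalization defect would still be possible.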